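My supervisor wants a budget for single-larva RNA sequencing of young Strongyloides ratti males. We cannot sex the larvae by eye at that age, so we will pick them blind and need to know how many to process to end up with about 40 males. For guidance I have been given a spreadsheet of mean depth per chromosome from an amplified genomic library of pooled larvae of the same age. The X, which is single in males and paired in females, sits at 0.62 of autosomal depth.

Amplified libraries from very AT-rich genomes can under-represent a chromosome even when its copy number is normal. In S. ratti, females can show an X:autosome ratio of around 0.68, apparently because the X has some two percentage points less GC. A whole apparent male population can arise this way.

That could wreck my budget. The male share is m = 2(1 − R/b), where R is the pool's ratio, b is the female ratio, and each larva is assumed to supply equal DNA. Taking b as 1 gives 76% males and about 53 larvae to pick. Taking it as 0.68 gives 18% and about 230 larvae.

With only a spreadsheet, I must mark that second figure provisional. The evidence for 0.68 is thin, other labs' findings vary, and I have to check our own value before we order anything.

1. I'll retrieve the protocol and alignments, and compare GC between chromosomes.
2. Most importantly, I'll measure b in several libraries of all-female infective larvae, copying the original DNA amount, polymerase, cycling, platform and mapping settings.
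3. If those cannot be made, I'll model b. That means sorting uniquely mappable, fragment-length windows into fine GC bands, giving each X window its band's mean autosomal depth, and excluding bands with few autosomal windows. The mean of those X values over mean autosomal depth is b. I'll recalculate R on that window set.
4. I'll confirm that the corrected ratio is level across bands and X scaffolds, and reject the calibration if m lands well beyond 0–100%.
5. I'll cost 40/m larvae, using the low end of m allowed by the replicates and adding a margin for chance.

If b were just 5% below 0.68, m would drop to about 8% and the bill would more than double. A few control libraries are cheap by comparison.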